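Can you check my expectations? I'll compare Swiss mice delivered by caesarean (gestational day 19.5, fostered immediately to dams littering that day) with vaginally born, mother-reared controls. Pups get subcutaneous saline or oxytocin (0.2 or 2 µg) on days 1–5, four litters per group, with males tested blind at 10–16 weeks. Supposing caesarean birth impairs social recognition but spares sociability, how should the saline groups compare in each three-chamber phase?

Both saline groups should explore the side chambers equally during habituation and prefer a mouse to an object in the sociability phase. In the novelty phase, vaginally born males should favour the stranger, while caesarean males should divide their time more evenly between stranger and familiar mouse.

Sociability requires only interest in another mouse, whereas novelty preference requires remembering the first. Only your caesarean pups are fostered, but to change this pattern, fostering would need to cause a lasting social deficit itself. Swiss dams that littered the same day generally accept and rear newborns well, making that unlikely. Test the group-by-stimulus interaction in each phase, with litter as the experimental unit.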